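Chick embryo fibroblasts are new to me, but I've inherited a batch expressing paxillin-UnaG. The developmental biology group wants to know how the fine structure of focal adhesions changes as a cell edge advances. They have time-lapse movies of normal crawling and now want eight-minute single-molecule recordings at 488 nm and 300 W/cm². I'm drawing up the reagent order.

Rushing ahead in aerated medium could give me patchy adhesions and a light-stalled edge that I'd mistake for biology. I need glucose oxidase (560 µg/mL) and catalase (400 µg/mL) alongside bilirubin (0.3–1 µM), freshly mixed into phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8. With oxygen depleted, UnaG still cycles, stays on around five times longer and delivers more photons, while cells tolerate the beam better. Protection is unproven in chick cells, so I'll compare crawling and viability with and without illumination for several hours.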